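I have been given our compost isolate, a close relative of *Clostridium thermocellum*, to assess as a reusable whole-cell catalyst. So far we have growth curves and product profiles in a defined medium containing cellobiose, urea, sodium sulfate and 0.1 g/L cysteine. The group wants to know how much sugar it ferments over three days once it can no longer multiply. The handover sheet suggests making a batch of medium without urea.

I'll keep the urea and restrict sulfur, dropping sodium sulfate and cutting cysteine to 0.01 g/L. Nitrogen-starved *C. thermocellum* stalls after about a day with half its sugar unused, possibly because glycolytic enzymes need ammonium. Our isolate may differ, so I'll check in a pilot that products keep accumulating at constant OD. My clock starts when growth levels off, probably after one doubling. Rates and yields will use moles of cellobiose consumed minus half the moles of glucose released. Since activity will probably fade, each interval gets its own rate.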